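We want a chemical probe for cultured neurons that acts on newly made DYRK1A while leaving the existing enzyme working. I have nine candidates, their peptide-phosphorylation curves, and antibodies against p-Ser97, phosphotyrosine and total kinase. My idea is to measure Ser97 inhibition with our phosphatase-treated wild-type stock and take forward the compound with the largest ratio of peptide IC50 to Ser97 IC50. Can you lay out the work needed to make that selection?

Your stock cannot supply the denominator. Ser97 is phosphorylated once during folding, and mature kinase barely restores it after stripping. The decisive change is to use an activation-loop phosphomimetic expressed in the cold. Cold alone yields wild type that gains no p-Ser97, probably because it also suppresses a necessary earlier tyrosine phosphorylation.

1. Construct Y319E with GST at the N terminus and Twin-Strep at the C terminus. Y319D is also suitable. Do not put either residue at Tyr321, as those proteins aggregate.
2. Express it in E. coli from a cold-shock vector, inducing with 1 mM IPTG for 24 hours at 6 °C.
3. Working cold, purify over Strep-Tactin followed by glutathione resin. Keep the kinase on the beads and use no phosphatase.
4. Set up 0.5 pmol in 100 µl of 5 mM MOPS pH 7.2, 2.5 mM β-glycerophosphate, 5 mM MgCl₂, 1 mM EGTA, 0.4 mM EDTA and 2 mM TCEP.
5. Run a pilot with mutant and wild type, each with and without ATP. Proceed if only the mutant gains p-Ser97 and both phosphorylate peptide similarly.
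6. Incubate with candidate dilutions in 1% DMSO for 30 minutes at 37 °C. Add BSA to 0.1 mg/ml, wait another 30 minutes, and then supply 100 µM ATP for two hours. Using 1 mM can weaken inhibition.
7. Elute with SDS-urea buffer and blot with all three antibodies.
8. Compute (candidate signal − no-ATP signal)/(vehicle signal − no-ATP signal), and obtain each IC50 from a four-parameter logistic fit.
9. Calculate your ratios, reporting a lower bound wherever peptide inhibition never reaches half. Favour candidates that block Ser97 while sparing both tyrosine and peptide phosphorylation. Similar potency in all three indicates a conventional inhibitor.
10. Confirm the finalists on wild type, since the mutant probably mirrors the intermediate only in part. Add compound before induction in cells or before cell-free translation, where you should expect only a small fraction to become phosphorylated.

Take the most selective confirmed candidate into your neurons.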